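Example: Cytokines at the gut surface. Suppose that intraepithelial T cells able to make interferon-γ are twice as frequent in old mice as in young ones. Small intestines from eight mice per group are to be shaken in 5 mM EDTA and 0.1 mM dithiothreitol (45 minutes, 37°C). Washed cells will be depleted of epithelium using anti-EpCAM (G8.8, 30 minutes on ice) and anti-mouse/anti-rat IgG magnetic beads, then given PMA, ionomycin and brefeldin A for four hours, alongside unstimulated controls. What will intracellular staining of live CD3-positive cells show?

EDTA loosens the epithelium and releases the lymphocytes within it, while dithiothreitol breaks up mucus. G8.8, a rat antibody, coats the EpCAM-rich epithelial cells so that the beads can pull them out, leaving the T cells in suspension. PMA and ionomycin then activate protein kinase C and raise cytosolic calcium, and brefeldin A traps the resulting cytokine inside each cell.

Could exposure to antibody and beads weaken the T cells? Neither reagent targets CD3 or the T cell receptor, the antibody step is brief and cold, and the stimulus bypasses surface receptors anyway. Cells killed by handling are excluded by the live gate. To distort the comparison, depletion would have to impair surviving cells much more at one age than the other, and there is little reason to expect that from a mild step both groups share.

Staining should therefore show interferon-γ-positive cells at roughly twice the frequency in old mice. If about 15% of live CD3-positive cells respond in young animals, about 30% will in old ones, with some scatter between mice and unstimulated controls near background.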